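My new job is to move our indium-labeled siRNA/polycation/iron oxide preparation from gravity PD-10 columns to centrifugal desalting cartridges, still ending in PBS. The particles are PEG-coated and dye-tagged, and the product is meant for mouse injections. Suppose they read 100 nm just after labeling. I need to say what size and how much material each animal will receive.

That reading describes what enters the cartridge, and I need to know what leaves it. After PD-10 desalting into PBS, this type of complex, labeled with nonradioactive indium, has an additional micron-scale population. A spin cartridge may or may not behave that way, so I'll check.

I'll divide a nonradioactive batch, spin one portion through, and hold the other in labeling buffer. Both go into the light-scattering instrument unfiltered, equally concentrated and equally aged. Large particles in the spun portion alone would mean that the new desalting step creates them.

If the final pool has no large population, desalting is enough as far as size goes. If it has one, I'll use a sterile 0.22 µm filter, which clears the aggregates from PD-10 pools while recovering about 80%. I don't want to risk them lodging in the lungs.

Either way, I'll assay the finished liquid by fluorescence against known amounts of the same particles. Each mouse's volume will be its required particle mass divided by that result.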